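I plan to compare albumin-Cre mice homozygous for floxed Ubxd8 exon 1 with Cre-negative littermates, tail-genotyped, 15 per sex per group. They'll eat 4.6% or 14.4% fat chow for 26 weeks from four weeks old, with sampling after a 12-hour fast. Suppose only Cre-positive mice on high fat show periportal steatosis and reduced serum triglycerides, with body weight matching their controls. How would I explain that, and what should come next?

Albumin-Cre switches on in the fetal liver and deletes floxed sequences in nearly all hepatocytes within the first several weeks after birth. Those cells package triglyceride with apoB for export as VLDL, and UBXD8 helps dispose of lipidated apoB at the interface between the endoplasmic reticulum and lipid droplets. After a 12-hour fast, serum triglyceride is mostly in liver-derived VLDL.

Tail genotyping shows which alleles a mouse carries, so could deletion in another organ explain the phenotype? That would require substantial recombination in a tissue such as intestine or fat, and this driver is well established as liver-restricted. Some bile duct cells may recombine, but they don't export VLDL. Matching body weights also argue against appreciable malabsorption or fat loss. I can reasonably attribute the effect to hepatocytes.

More fat in the liver with less in the blood points to impaired VLDL secretion. Export would be adequate on 4.6% fat but fall behind on 14.4%, and periportal cells, which meet incoming blood first, are a plausible place for the excess to collect.

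Next I would confirm loss of UBXD8 in liver by Western blot, quantify liver triglyceride, and measure serum apoB and lipoprotein fractions, analysing each sex. The direct test is to block lipoprotein clearance with poloxamer 407 in fasted mice and follow serum triglyceride for about four hours. I expect a slower rise in high-fat knockouts, and less apoB secretion from their isolated hepatocytes when given oleate.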